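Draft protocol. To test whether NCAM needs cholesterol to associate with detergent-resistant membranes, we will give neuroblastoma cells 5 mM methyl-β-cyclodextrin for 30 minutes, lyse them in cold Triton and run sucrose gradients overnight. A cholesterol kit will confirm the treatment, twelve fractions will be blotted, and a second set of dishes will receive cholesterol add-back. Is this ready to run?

Comments. The treatment is verified only against its advertised target. When a reagent also disturbs something else that supports the outcome, that target gets credit for both effects. Capsaicin, used to silence sensory nerves around blood vessels, also suppresses nitric oxide from the vessel lining, so the nerves' share of dilation is exaggerated.

Here the unwatched contributors are the other membrane lipids, and their loss would be reported as cholesterol dependence. Mild cyclodextrin treatment can displace proteins while phosphatidylcholine and sphingolipid shares fall and bulk cholesterol looks unchanged. Add-back can still rescue, perhaps by restoring membrane order, so neither of your controls identifies what was removed. Results differ between laboratories, so check your cells with these additions.

1. Prepare vehicle, treated, add-back and time-matched recovery dishes in three independent experiments.
2. Remove nuclei and pellet membranes without detergent at 100,000 × g for an hour.
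3. Measure cholesterol, phosphatidylcholine and sphingolipids per milligram of protein.
4. Credit cholesterol if it alone falls and add-back returns both it and NCAM to baseline. If other lipids fall, describe a rescued shift as cyclodextrin-sensitive and reversed by cholesterol loading.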